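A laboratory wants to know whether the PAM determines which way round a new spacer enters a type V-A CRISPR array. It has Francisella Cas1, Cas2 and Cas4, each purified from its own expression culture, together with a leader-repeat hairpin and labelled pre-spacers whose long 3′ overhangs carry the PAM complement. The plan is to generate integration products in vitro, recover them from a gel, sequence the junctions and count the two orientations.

Counting orientations requires products, and obtaining them depends on the order of addition. Let Cas4 act on the DNA before Cas1 enters the tube. Although Cas1 activates Cas4 in some type I systems, here it can shut off cleavage, perhaps by binding Cas4 or shielding the DNA. If everything is mixed together, expect no detectable product to sequence.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Add about 10 nM of 5′-labelled pre-spacer. The PAM complement stalls the 3′ to 5′ degradation by Cas4.
3. Incubate with about 5 µM Cas4 alone for 30 minutes at 18 °C. Nanomolar enzyme is unlikely to suffice. Because free Cas4 can destroy the substrate, titrate dose and time, looking for shortened DNA that persists. Full-site integration prefers 27–29 nucleotides overall with overhangs of 4–6, and fails with overhangs below 3.
4. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and incubate for 30 minutes at 30 °C. Excess Cas2 favours full-site products.
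5. Stop with EDTA and proteinase K, and separate half-site from full-site products by denaturing PAGE.
6. Recover the products and sequence their junctions, scoring both PAM removal and orientation.

Run simultaneous and no-Cas4 reactions alongside, and check the integrase with pre-trimmed DNA. Compare cleavage with and without Cas1 to distinguish inhibition from dead enzyme, and use a catalytic Cas4 mutant to exclude contaminating nucleases.

The evidence for this order is qualitative and comes from one system. Do not assume that manganese, 37 °C or a plasmid target would rescue simultaneous mixing. Products of Cas4 pretreatment remain uncharacterised, so a band alone establishes nothing about orientation. A co-expressed, co-purified complex of all three proteins offers another route to products.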